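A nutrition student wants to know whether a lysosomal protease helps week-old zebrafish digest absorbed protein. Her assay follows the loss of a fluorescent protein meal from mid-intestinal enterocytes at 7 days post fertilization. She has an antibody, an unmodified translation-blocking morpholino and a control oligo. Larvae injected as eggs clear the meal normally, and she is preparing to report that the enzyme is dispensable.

**What would that report get wrong?** It assumes continuing knockdown, although oligo injected a week earlier has mostly stopped working.

**How should she deliver it instead?** She should bathe six-day larvae in 20 µM morpholino or control, starting 24 hours before the meal and continuing throughout. Stable proteins need about 48 hours.

**Won't endosomes trap it without a carrier?** Enough gets through for useful, partial knockdown, but uptake is confined to pinocytic mid-intestinal enterocytes. Few targets have been tested, so she should confirm depletion there with her antibody.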